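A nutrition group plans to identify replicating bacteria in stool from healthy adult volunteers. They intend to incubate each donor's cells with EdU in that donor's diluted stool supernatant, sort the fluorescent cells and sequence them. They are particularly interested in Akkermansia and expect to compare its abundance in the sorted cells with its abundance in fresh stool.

**1. The medium contains only diluted stool supernatant. Why should that catch your eye?**

Bacteria from healthy C57BL/6 mouse feces show essentially no EdU labeling in such a medium, leaving nothing to sort. For them, a 1:1 mixture with reduced BHI labels almost as well as pure broth. Human stool is different material, so the group should try 1:1 first, alongside other ratios, pure broth and no-EdU controls.

**2. How should they carry out the work?**

Keep everything anaerobic until fixation. Disperse fresh stool 1:10 in PBS reduced with 1 mg/mL L-cysteine. Clear debris at 700 × g for one minute, then collect the cells at 6,000 × g for three minutes. Save the supernatant and prepare the mixtures with autoclaved, reduced BHI containing hemin.

Wash and resuspend the cells in reduced PBS, and dilute them 1:10 into each medium. Incubate for three hours at 37°C with 20 µM EdU, leaving it out of the controls. Fix in 40% ethanol, click with 5 µM far-red azide, wash, and add SYBR Green.

For each medium, subtract clicked no-EdU background from the positive events and divide by all DNA-stained cells. Keep 1:1 if this fraction is about as high as in broth. Before booking, estimate sorting time as target cells divided by the product of labeled fraction, event rate and recovery. Sort, and sequence the positives, fresh stool, whole incubated community and sheath fluid.

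**3. What could they conclude if Akkermansia were missing from the positives?**

They could not conclude that it had stopped replicating. Many human gut isolates, including certain Akkermansia, grow in pure culture without labeling. Fresh stool is also the wrong reference, because the community can lose taxa and shift during handling and incubation. They should judge enrichment against the incubated community, and leave this absence uninterpreted until they confirm that their Akkermansia can label.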